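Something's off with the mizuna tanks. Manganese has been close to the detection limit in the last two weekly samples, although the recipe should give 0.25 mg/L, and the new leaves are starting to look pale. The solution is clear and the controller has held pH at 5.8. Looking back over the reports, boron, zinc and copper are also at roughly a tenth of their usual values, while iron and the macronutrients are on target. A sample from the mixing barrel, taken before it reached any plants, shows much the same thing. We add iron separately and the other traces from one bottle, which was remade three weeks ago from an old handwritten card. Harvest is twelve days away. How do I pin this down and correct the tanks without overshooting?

Your trace stock is almost certainly about ten times too dilute, probably from a misread decimal or volume, since everything from that bottle is low before reaching the plants.

- Recalculate the card from the target concentrations, checking hydrates and dosing volume. Save some suspect stock for analysis, but don't wait for results.
- Make fresh stock today and replace the tank solution at the normal dose, which avoids overshooting.
- If draining is impractical, add 80% of a normal dose, prediluted, with pumps running. That supplies 20 mg manganese per 100 L. Add nothing extra to catch up, since boron and copper have narrow margins.

Resample once mixed. New growth should be greener within a week, though the palest leaves may not fully recover by harvest.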